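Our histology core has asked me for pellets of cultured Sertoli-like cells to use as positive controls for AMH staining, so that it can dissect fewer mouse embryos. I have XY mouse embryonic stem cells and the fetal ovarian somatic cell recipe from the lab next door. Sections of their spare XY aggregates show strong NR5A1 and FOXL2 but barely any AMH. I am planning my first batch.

Strong FOXL2 in XY aggregates tells me that the medium is making ovarian-like cells, so more sensitive staining would not help. I need to inhibit WNT. On day 4, I will add 20 μM IWR1 alongside the existing 20 ng/mL BMP4 and 2 ng/mL FGF9, using 10% KnockOut Serum Replacement. BMP4's ovarian role in embryos is no reason to remove it, since Sertoli-like cells develop in its presence. I will fix around day 8 and compare the pellets with untreated aggregates and fetal testis before offering them as controls.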